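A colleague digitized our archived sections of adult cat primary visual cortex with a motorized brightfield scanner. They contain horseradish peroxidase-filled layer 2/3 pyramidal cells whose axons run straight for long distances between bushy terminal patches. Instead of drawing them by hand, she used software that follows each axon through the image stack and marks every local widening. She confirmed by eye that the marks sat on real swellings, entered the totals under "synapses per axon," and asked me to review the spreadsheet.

The detection looks sound, but the totals need converting. Software sees the same outlines a human tracer does, and an outline cannot reveal a synapse. Nearly all swellings in the patches are synaptic. On the straight runs, only about half are, and many hold mitochondria without vesicles. Her sheet therefore overstates synapses on those runs roughly 1.8-fold.

I recommended tagging each mark as patch or run, then calculating synapses = patch marks + 0.55 × run marks. Repeating this with 0.4 and 0.7 gives a working range. Totals for axons dominated by patches will barely move, but estimates for the territory between patches will drop substantially.

She should also export swelling sizes and the detection threshold, because the fraction probably depends on how many tiny swellings the software accepts. The factor rests on little material, so the range may be too narrow. If any tissue is suitable for serial electron microscopy, she can check marked swellings of all sizes, from both compartments in several cells, for vesicles and a postsynaptic density.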